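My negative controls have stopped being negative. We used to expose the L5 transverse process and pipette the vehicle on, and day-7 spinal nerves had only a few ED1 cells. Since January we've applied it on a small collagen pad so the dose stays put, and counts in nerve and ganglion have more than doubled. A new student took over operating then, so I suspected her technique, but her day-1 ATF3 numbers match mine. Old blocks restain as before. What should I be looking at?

Look at the collagen pad first. It recruits macrophages as it is resorbed, probably even into nerve and ganglion it doesn't touch, and day 7 falls well within that response. Matching day-1 ATF3 argues against extra surgical trauma and fits a pad effect, since the pad can add macrophages without raising early ATF3 further. The old blocks clear your staining.

1. A reaction to the collagen is likeliest. Check existing sections for ED1 cells concentrated around pad remnants. Try a smaller piece or change material, then recount, because keeping it off the nerve may not be enough.

2. The pad may press on the nerve later, or hold an irritating vehicle against it. Day-7 ATF3 above that in your old blocks would suggest delayed injury. Wet the pad before sizing it, place it loosely, and check the vehicle's pH and osmolality.

3. The pads may carry endotoxin, especially if research grade. Try a fresh lot of clinical-grade sponge.

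To separate these, have the student run pipetted vehicle, pad with saline, and pad with vehicle, using about four animals each and counting blind at day 7. If both pad groups are high, it's the pad. If only pad with vehicle is high, it's prolonged vehicle contact. If all are high, check the vehicle batch, asepsis and animals.

If you need the pad, make pad with vehicle your matched control, keep a no-pad sham, and don't pool controls from before and after January. The extra macrophages may serve resorption or repair, so check inflammatory transcripts and pain behaviour before calling them harmful.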